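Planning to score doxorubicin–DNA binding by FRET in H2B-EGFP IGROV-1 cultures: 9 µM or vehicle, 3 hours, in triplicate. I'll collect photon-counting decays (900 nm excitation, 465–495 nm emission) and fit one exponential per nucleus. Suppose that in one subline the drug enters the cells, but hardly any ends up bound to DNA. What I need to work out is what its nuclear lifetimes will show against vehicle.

FRET needs an acceptor within a few nanometres of EGFP. Intercalation provides that by concentrating doxorubicin on the DNA wrapped around the tagged histones, and this subline largely lacks that pool.

Could unbound drug shorten the lifetime anyway, as it might for any EGFP? At 9 µM, there is roughly one molecule per cube 57 nm on a side. Transfer to randomly dispersed acceptors becomes substantial only near millimolar concentrations, so even tenfold accumulation of free drug would give an effect of around 1% or less. Collisional quenching is weaker still, because the chromophore is buried in its barrel and stays excited for only a few nanoseconds. Free drug is therefore too dilute to matter.

The 465–495 nm window collects only EGFP's blue edge, which costs photons, but it excludes doxorubicin emission, so the drug adds no fast component to the fit.

Nuclear lifetimes in this subline should be essentially the same as vehicle, roughly 2.4–2.6 ns, even though the drug has entered the cells.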